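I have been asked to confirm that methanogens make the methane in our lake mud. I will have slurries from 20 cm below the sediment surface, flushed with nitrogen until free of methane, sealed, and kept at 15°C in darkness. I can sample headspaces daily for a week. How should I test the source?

Old methane seeping from the mud could mimic production, but the flushing deals with that.

The easy option is to add 2-bromoethanesulphonate (BES) and credit methanogens with whatever disappears. Such subtraction fails when a blocker reaches a second contributor. Clodronate liposomes aimed at a mouse's abdominal macrophages also kill liver macrophages, so one population can be credited with the work of both.

BES has such a problem in oxygenated, illuminated lake water, where it can stimulate methane production, possibly through photosynthetic bacteria, and so could mask inhibition. My bottles, though, hold buried mud without light or oxygen. This is the textbook setting for methanogenesis and for blocking it with BES.

I will run triplicates with and without a usual sediment dose, around 20 mM, and compare slopes. If methanogens are responsible, production should collapse.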